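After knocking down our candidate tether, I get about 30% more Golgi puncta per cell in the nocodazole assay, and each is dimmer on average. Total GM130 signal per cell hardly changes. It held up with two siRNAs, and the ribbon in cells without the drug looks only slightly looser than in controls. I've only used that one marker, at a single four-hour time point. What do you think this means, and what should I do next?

Most likely the same Golgi material is being divided among more, smaller puncta, since 30% more puncta predicts about 23% less signal each. That fits a tethering role, but doesn't yet establish one.

- Mini-stacks may normally sit in pairs that the knockdown separates. Pairing may not hold in every cell type, so check whether controls have double-length, doubly bright puncta that the knockdown loses. STED or EM would distinguish this from smaller stacks.
- The extra puncta may be GM130-positive fragments. Co-stain for giantin and TGN46, since complete stacks should carry all three.
- Dispersal may just be faster. Compare 1, 2, 4 and 6 hours to see whether controls catch up.

I'd check the existing images, then do the co-stain and time course, adding Sec16 because more ER exit sites could also seed more stacks. Normalise counts to cell area, then confirm with an siRNA-resistant rescue.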